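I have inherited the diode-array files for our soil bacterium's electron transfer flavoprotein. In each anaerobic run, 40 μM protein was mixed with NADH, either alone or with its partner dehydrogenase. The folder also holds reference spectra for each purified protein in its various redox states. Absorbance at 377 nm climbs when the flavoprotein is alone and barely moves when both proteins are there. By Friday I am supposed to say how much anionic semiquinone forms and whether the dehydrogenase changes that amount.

I should count radicals by electron paramagnetic resonance (EPR), freezing matched endpoints with and without dehydrogenase and comparing double integrals against spin standards under identical, nonsaturating conditions. Binding can dim a semiquinone even while raising its yield, so fitting our free-protein references could make stimulation look like inhibition.

That behavior is documented for only one pair, so I'll test ours. I'll make semiquinone anaerobically with dithionite, add dehydrogenase without more reductant, and compare against the dilution-corrected sum of the separate spectra. Less absorbance with unchanged spins would support masking. Friday's yields will come from EPR.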